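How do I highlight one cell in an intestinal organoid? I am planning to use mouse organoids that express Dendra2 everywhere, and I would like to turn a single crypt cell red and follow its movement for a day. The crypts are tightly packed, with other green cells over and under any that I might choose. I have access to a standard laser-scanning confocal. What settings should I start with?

The standard 405 nm scan risks marking those overlying and underlying cells too. Try 473 nm (2–4 µW) and 635 nm (1–2 mW) simultaneously, measured at the sample, through a 60x NA 1.30 silicone lens. Choose a shallow cell, since the converted zone grows with depth, and scan a 4–5 µm circle for several seconds to a minute.

This can isolate one neuron in larval zebrafish spinal cord, but needs checking in organoids. Convert several spare cells each way, at working depth and equal, unsaturated red brightness, and compare side views. Switch if only the blue and red combination keeps the neighbors clean.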